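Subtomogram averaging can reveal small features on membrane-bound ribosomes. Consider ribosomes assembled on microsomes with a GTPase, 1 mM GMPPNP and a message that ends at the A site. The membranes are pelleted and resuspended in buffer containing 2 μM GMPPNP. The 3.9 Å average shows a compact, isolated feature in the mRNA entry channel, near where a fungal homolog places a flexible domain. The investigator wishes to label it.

Test GMPPNP first. The short message leaves stacking surfaces and basic residues free to hold a nucleotide, and the nominal 500-fold dilution does not exclude one, since 2% carryover would add 20 μM. Compare the feature's size with a nucleotide elsewhere in the map, as a domain would be many times larger. Fit the analog, then other additives, refining against one half-map and checking against the other. If the fit holds, report a probable preparation artifact and state the assembly concentration. Evidence for such retention is thin, so check by omitting or replacing the analog.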